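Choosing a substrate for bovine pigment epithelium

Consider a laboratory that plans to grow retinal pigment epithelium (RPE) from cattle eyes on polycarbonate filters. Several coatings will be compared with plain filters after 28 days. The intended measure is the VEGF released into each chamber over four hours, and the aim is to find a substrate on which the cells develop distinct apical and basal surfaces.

Secretion and membrane polarity can disagree. Porcine RPE kept for 28 days on polyester in 10% serum gives a roughly even four-hour VEGF split on laminin and an apical excess on poly-D-lysine, while bestrophin-1 (BEST1) lies basolaterally on both. A VEGF ranking can therefore favor plain filters over polarized coated cultures. The mismatch is unconfirmed for bovine cells on polycarbonate, but they should not be presumed exempt.

Before excluding a substrate, stain 10 µm cryosections for BEST1, image at 63× and calculate:

Index = (basolateral intensity/area) ÷ (apical intensity/area)

Values above one show basolateral enrichment. Present the index with the ratio of VEGF amounts, each calculated as concentration times volume.

The porcine recipe supplies a starting condition. Coat with 20 µg/mL laminin at 100 µL/cm², seed in 10% serum and reduce this to 5% three days later. Verify BEST1 in the bovine cells at that lower level, and adopt laminin if the staining is basolateral and both transepithelial resistance and morphology are satisfactory.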